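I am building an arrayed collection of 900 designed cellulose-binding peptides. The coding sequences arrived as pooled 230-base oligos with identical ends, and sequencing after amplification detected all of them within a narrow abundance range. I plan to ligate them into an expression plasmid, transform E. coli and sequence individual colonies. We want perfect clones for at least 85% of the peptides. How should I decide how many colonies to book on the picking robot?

Base the booking on what grows on your plates. Ligation, transformation and plating can turn a balanced pool into a very uneven library, even with matching lengths and ends. A forecast from amplicon reads is a best case that may run roughly 10 to 45 percentage points high. The evidence for that range is thin, the mechanism is unsettled, and some pools clone evenly. Allow for getting only half your peptides until you have measured the library as follows.

1. Estimate the independent transformants, aiming for many times the number you might pick. Keep liquid outgrowth brief, since dividing cells only produce siblings.

2. Scrape representative plates bearing far more colonies than you will pick, and sequence the plasmids with as little amplification as possible. This is the step that matters most. Save other plates from that transformation for the robot.

3. Downsample the amplicon and plasmid reads to equal totals and compare them. Poor correlation, vanished designs and a rise in the Gini coefficient, which measures inequality, all indicate skew.

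4. Sequence a few dozen colonies individually to estimate u, the fraction of picks that are pure and readable, and q, the fraction of those that are perfect. This pilot is too small to establish coverage.

5. For each peptide, compute 1 − (1 − u·p·q)^N, where p is its frequency in the scrape and N is the number of picks. Average over all 900, counting undetected designs as zero, and book the N that reaches 85%.

6. If the curve flattens below 85%, reclone independently or order the missing designs as a smaller pool. More robot time would mostly return peptides you already have.

7. Pick in batches and plot distinct perfect designs against colonies picked. Update the forecast if you fall behind, and stop once finding another design costs more than remaking it.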